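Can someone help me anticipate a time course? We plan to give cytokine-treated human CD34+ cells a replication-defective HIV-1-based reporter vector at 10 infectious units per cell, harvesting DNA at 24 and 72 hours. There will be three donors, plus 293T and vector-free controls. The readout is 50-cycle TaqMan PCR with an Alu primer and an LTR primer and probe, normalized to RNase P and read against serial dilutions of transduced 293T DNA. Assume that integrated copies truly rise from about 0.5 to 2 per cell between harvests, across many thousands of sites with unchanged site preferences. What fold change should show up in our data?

You should see about a fourfold increase from 24 to 72 hours, within the scatter of the PCR and your three donors.

Alu–LTR PCR does miss proviruses that lie too far from a suitably oriented Alu repeat, and it amplifies the others with varying efficiency. To distort the fold change, however, the detectable fraction would have to differ between harvests. With many thousands of sites and unchanged site preferences, that fraction is effectively constant and cancels. If the assay effectively saw only a fifth of the copies, for example, it would register 0.1 and 0.4 per cell, which is still fourfold.

Your transduced 293T standard is subject to the same kind of loss, so reading against it also largely compensates in the absolute values, provided it is polyclonal and its copy number is known. Any remaining mismatch between cell types scales both time points equally. RNase P corrects for DNA input, including the effect of cell proliferation, so the 72-hour value divided by the 24-hour value should be close to 4.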